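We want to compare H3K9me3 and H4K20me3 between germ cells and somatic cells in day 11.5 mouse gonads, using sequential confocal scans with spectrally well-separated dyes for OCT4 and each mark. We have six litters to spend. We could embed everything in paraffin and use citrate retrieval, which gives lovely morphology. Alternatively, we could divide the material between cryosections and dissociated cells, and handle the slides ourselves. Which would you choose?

Bleed-through from the OCT4 channel would worry many people, but sequential scans with those dyes should dispose of it.

The weak point of the first option is that everything rests on a single preparation being fair to two kinds of cell. When processing obscures a target in just one kind, the other still looks excellent, and nothing in the image warns you. More replicates simply repeat the error.

Here the germ cells are the ones affected. Routine fixation can make both marks appear almost absent from them while somatic nuclei stain normally, perhaps because the epitopes differ in availability. Citrate alone does not prevent that for H4K20me3, and H3K9me3 is unreliable in paraffin anyway. You could spend six litters documenting a wholesale loss that never occurs.

Take the second option, and add a fixation step, because more fixation is what preserves these signals. After three hours in ice-cold 4% paraformaldehyde, cut cryosections, wash them in PBS and post-fix them for 30 minutes at 37 °C. The same fixative is a reasonable choice. Do not shorten this to ten minutes on the bench, which is insufficient, and leave out heat retrieval.

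Use the freshly dissociated cells for nuclear spreads, drying them slowly in 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2. Spreads give more consistent results, so require them to confirm any difference that you see in the sections.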